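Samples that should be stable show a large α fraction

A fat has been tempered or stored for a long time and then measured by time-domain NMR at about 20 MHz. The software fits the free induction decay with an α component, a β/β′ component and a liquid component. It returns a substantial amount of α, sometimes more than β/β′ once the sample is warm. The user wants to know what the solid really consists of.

Suspect the fitting model first. A lone damped sinc seems unable to follow the full β/β′ decay, leaving a remainder that the Gaussian reports as α. This can misplace roughly a tenth to a third of the signal. An α time constant of 8–10 µs is a warning.

For a quick diagnosis, refit the existing decay with S·exp[−½(t/T)²]·sin(At)/(At) + L·exp(−t/TL), letting every parameter take any positive value. Work out the second moment, M₂ = 1/T² + A²/3. An α solid gives about 0.007 µs⁻², so a result of 0.014–0.016 µs⁻² points to β/β′.

To obtain better fractions, change both the measurement and the fit.

1. Acquire about 100 µs of free induction decay, then enough CPMG echoes to follow the liquid signal to baseline.
2. Confine α to 20 Gaussians, exp[−½(t/T)²], at even intervals from 11 to 13 µs. Do not widen this window to improve the residuals.
3. Describe oscillating β/β′ with 40 curves, exp[−½(Bt)²]·sin(At)/(At), at even intervals of A from 0.145 to 0.190 rad/µs.
4. Give the remaining β/β′ signal somewhere to go by adding 100 decays, exp(−t/T), on a logarithmic grid from 17 to 45 µs.
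5. Add logarithmic grids of 100 exponentials for semisolid, covering 50 µs to 2 ms, and 100 for liquid, covering 2 ms to 1.2 s.
6. Find the B that best fits your own well-tempered sample, typically 0.060–0.067 µs⁻¹, and keep it unchanged.
7. Fit the combined trace by non-negative least squares, varying nothing but amplitudes.
8. Express each class as a share of the summed amplitudes, counting steps 3 and 4 together. State how semisolid was counted.

Repeat with several tubes, as low-solid samples are noisy. Small false α readings can persist, pure α can show sizeable false β/β′, and β cannot be told from β′. The evidence is limited to one cocoa butter and does not show which change matters most, so apply them all and verify typical samples by diffraction.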